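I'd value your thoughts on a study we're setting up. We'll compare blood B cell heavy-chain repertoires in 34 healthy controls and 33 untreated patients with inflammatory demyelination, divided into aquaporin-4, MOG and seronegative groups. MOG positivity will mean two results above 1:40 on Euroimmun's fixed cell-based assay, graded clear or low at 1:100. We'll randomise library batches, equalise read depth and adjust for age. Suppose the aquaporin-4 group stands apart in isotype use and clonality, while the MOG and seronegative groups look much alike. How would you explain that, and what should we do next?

I would start with what a patient's antibody meets on the slide. It recognises folded MOG on a living membrane, but here it encounters fixed protein, with some epitopes altered and some new opportunities to stick. Could false positives have filled your MOG group with seronegative patients? To erase a substantial difference, they would have to make up much of that group. That is unlikely in patients with demyelination who test above 1:40 twice. Repetition cannot remove consistent nonspecific binding, but the doubt lies mainly with the low positives, whom you can identify.

The antibody might also fail to recognise fixed MOG, leaving a true case among the seronegatives. A few such patients are plausible and would narrow a difference, but would probably not abolish a large one.

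Now consider the B cell. In aquaporin-4 disease, it belongs to a persistently activated system, often with broader autoimmunity, and switched, expanded cells repeatedly enter the blood. In MOG disease, the response is often more transient, and by the time you draw blood the relevant cells may have subsided or moved into tissue. The few still circulating can disappear within a bulk repertoire. Time since the last attack could therefore contribute if it differs between groups.

The likeliest explanation is that aquaporin-4 disease disturbs the circulating repertoire more broadly, while MOG and seronegative disease leave smaller or more local traces. With roughly eleven patients per group, their resemblance does not establish a shared mechanism. Next, compare each with the healthy controls, account for attack timing and check that the pattern holds using only clear MOG positives. Live-cell testing of low positives and seronegatives is a useful refinement, though I expect the pattern to survive. Then put the main effort into sorted plasmablasts and memory cells, with paired-chain sequencing and antigen testing during attack and remission.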